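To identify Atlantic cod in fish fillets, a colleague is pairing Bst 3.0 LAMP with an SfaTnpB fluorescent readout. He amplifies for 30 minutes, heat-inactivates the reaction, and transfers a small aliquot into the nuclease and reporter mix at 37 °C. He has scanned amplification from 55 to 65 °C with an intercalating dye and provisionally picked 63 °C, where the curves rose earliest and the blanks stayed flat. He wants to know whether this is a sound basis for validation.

Reporter fluorescence can be strong with very little amplicon, because each activated nuclease cleaves many reporter molecules. When LAMP and a moderately heat-tolerant nuclease share one incubation, it therefore pays to give up yield to preserve cleavage. The best temperature can then fall below the normal LAMP range, and a dye or gel will point too hot.

Here, however, SfaTnpB meets the product only after amplification has finished, and it works at 37 °C. It never experiences the LAMP temperature, so cooling that step would do nothing to protect it. His conventional scan is appropriate, and the dye measures what the first step needs to deliver. He should carry on as follows.

1. Repeat amplification at 61, 63 and 65 °C with replicate template dilutions down to a few copies per microlitre. Include no-template controls at every temperature.

2. Keep the setting that consistently amplifies the lowest input within 30 minutes while the controls remain negative. Use time to threshold to settle a tie.

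3. Check the products by melt curve or gel, since the dye also responds to nonspecific amplification.

4. Take the dilutions and blanks through the 37 °C detection step, with a constant transfer volume and reading time. Omit the dye if its emission overlaps the reporter's. Set the positive threshold from the blanks, and establish the detection limit for the whole procedure.

5. Test real fillet extracts, including close relatives such as Pacific cod, haddock and pollock, and compare the calls with qPCR or DNA barcoding.

6. Throughout, open amplified tubes well away from the setup bench, because transferring LAMP product carries a risk of contaminating later reactions.

If 63 °C holds up at low input, he can adopt it and proceed with validation.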